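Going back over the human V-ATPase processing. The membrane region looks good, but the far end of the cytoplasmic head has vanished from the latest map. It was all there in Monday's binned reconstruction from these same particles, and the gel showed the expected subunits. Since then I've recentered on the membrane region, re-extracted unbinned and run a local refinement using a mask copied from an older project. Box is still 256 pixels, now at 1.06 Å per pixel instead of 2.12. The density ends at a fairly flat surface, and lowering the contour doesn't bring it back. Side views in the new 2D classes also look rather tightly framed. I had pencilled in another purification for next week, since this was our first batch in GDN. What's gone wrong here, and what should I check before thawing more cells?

I've almost certainly cropped the head out during processing. Keeping 256 pixels halved the box from about 543 to 271 Å. Centered on the membrane region, it reaches only 136 Å each way, while the head extends roughly 200 Å. That fits the flat edge and tight side views. Monday's map shows these particles have their heads, so there's no reason to blame GDN.

The borrowed mask could also be cutting density, especially if its pixel size or origin differs. I'll overlay it on an unmasked half map and Monday's map. A cut at the box boundary or spherical window means cropping, while density that continues beyond the mask implicates masking.

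The fix is to re-extract at 512 pixels, Fourier cropping to 256 for a quick check, and reconstruct with the existing angles and no custom mask. The head should return. If it's present but smeared, that suggests motion or mixed rotary states, so I'll classify and refine it separately.

For the final refinement, I'll use 512 pixels unbinned, or 576 for more room for delocalized signal, with a new reference and soft mask made from this dataset. It's worth checking the particle count, since bigger boxes lose picks near micrograph edges. The cells can stay frozen.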